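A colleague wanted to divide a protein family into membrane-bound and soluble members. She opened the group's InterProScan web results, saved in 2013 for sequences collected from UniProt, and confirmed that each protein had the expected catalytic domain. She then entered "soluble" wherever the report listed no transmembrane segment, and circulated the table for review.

Those entries should read "undetermined" for now. At that time, the service could leave out helix predictions without warning when a query was identical to a UniProt record, reportedly because of licensing. Domains still appeared, so their presence offers no reassurance. She should run TMHMM and SignalP directly on the original sequences and accept "predicted soluble" only for complete proteins with no anchor. How often this happened is unknown. To check any version, she can submit a known UniProt membrane protein with and without one residue changed and compare the helices.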